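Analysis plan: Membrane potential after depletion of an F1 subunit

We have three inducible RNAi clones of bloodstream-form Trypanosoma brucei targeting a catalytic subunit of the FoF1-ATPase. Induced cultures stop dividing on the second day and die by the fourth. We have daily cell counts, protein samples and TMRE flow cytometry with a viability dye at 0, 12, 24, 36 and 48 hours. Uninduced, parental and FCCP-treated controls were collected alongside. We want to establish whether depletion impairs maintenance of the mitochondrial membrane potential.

We will analyze the TMRE time course directly. TMRE can miss ATPase defects when a knockdown leaves enough enzyme to sustain the potential and normal growth. Such lines call for a sensitization assay with the ADP/ATP carrier inhibitor carboxyatractyloside. Our cultures arrest on day two and then die, so there is no silent phenotype to uncover, and a growth-based EC50 would be uninterpretable. Early, direct measurement is appropriate.

1. We will plot cumulative growth for each clone, correcting for dilutions, and identify when induced and uninduced cultures diverge.
2. We will quantify the subunit on immunoblots against a loading control, to establish when depletion begins.
3. We will gate single cells that exclude the viability dye, using the same gates throughout. Dead cells lose their potential whatever killed them. We will report the excluded fraction at each time.
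4. We will take the median TMRE fluorescence of each sample and check that FCCP clearly lowers it. Runs that fail this check will be excluded.
5. We will calculate relative signal as (induced − FCCP)/(uninduced − FCCP), using controls from the same run. We will treat this as an index of potential, without converting it to millivolts.
6. We will apply the same calculation to parental cells with and without inducer, to detect effects of the inducer itself.
7. We will show each clone separately and summarize the mean and spread at each time, treating clones as the replicates.
8. We will examine FoF1 monomers and dimers on blue native immunoblots from the early samples, to confirm loss of the complex.

A decline in living cells that follows subunit depletion and precedes or accompanies growth arrest will support a failure of the ATPase to maintain the potential. A decline seen only once death is widespread will be reported as inconclusive.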